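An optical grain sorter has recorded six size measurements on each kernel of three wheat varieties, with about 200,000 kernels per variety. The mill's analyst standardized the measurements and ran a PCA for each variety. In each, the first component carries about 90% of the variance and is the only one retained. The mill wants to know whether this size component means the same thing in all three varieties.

Start with how a kernel produces its measurements. It has an underlying size f, each measurement responds to that size with some loading, and the remainder is error. For variety i, this gives Xᵢ = fᵢaᵢᵀ + Eᵢ. If size has unit variance and is uncorrelated with the errors, the correlation matrix is aᵢaᵢᵀ plus the error covariance. With small errors, its leading eigenvector points almost along aᵢ. Varieties with the same size pattern should therefore have nearly parallel loadings, and the cosine between them, Tucker's congruence, measures this.

That argument can fail when several components are estimated from modest, noisy samples. Each PCA absorbs its own noise, and rotation can leave shared and specific components mixed. Exactly shared components then often score below .95. The remedy there is to fit the groups jointly with some identical loadings and measure the fit lost.

Here, however, each variety has one dominant component. There is nothing to rotate it with, and its direction is fixed apart from sign. Its sampling error shrinks as 1/√n and is small when the first eigenvalue stands far above the second, so with 200,000 kernels it is negligible. Comparing the separate PCAs is sound.

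1. Take each variety's first loading vector, with the six measurements in the same order.
2. Reverse signs where needed so that larger kernels have higher scores.
3. For each of the three pairs of vectors a and b, compute φ = Σaⱼbⱼ / √(Σaⱼ² · Σbⱼ²).
4. If all three values reach .95, treat the size patterns as practically equivalent.
5. Read the loadings side by side as well, because vectors with all positive entries tend to have high congruence.

If a pair falls clearly short, take the difference in the measured patterns as real and report which measurements account for it.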